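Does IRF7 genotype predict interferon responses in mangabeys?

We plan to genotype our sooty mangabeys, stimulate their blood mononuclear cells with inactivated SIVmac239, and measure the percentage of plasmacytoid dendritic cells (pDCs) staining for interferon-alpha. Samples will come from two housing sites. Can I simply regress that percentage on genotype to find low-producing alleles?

Best answer: Secure the phenotype first, because handling could mimic a genotype effect. Mangabey interferon-alpha mRNA surges by two hours and is back to baseline overnight. There are hints, so far only anecdotal, that a few hours' delay greatly weakens mangabey pDCs and that late brefeldin A reduces staining. Stimulate promptly at both sites, add 10 µg/ml brefeldin A two hours later, and stain at 18 hours with unstimulated controls. Retest several low responders, crossing immediate or four-hour-delayed processing with blocks at two, four or eight hours. Fit your regression only to promptly processed samples sharing the best block time.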